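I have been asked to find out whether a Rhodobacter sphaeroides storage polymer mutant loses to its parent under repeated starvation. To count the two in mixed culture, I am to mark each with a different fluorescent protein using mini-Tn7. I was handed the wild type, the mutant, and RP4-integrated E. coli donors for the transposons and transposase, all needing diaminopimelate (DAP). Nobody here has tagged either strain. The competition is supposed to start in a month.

First I will add a DAP-dependent pEVS104 helper strain to every mating, at the same volume as the transposon donor. Without it, wild-type Rhodobacter may give me nothing to compete, even though my donors carry RP4. In parallel, I will put constitutive tnsABCD on pBBR1 into both recipients, since having transposase ready beforehand substantially increases recovery. If I use those recipients, I must cure the integrants by unselected growth and patch twenty for marker loss. The evidence is slim, so I will run several matings and count what each yields.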